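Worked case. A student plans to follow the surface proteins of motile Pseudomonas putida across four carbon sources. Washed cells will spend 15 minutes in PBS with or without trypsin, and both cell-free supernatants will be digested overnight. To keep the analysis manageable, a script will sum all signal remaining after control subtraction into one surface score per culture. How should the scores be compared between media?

Before choosing a statistical test, ask what has been summed. A difference between treated and untreated live cells includes any effect of the treatment on the escape or recovery of loose material. The control cannot cancel a contribution that appears only on treatment.

Salmonella shows this with FlgM, a soluble exported protein that can be detected after shaving while remaining undetected in the digested control. The explanation is unsettled, and for P. putida the behaviour is only a possibility. If it occurs, secreted proteins will inflate the score. A medium that changes their abundance could then seem to remodel the surface.

The student should therefore compare classes of protein, because being found only with trypsin is no guarantee of surface location. First, the script should label each identification as surface-anchored, secreted or cytoplasmic. Next, a pilot pair of tubes from each medium should be examined for known soluble exported proteins. Finding these only after shaving, without a corresponding rise in ribosomal proteins and elongation factor Tu, would support the suspicion. In the full experiment, only anchored proteins should contribute to the score tested across media. Trypsin-only secreted proteins belong in a separate table headed protease-dependent recovery.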